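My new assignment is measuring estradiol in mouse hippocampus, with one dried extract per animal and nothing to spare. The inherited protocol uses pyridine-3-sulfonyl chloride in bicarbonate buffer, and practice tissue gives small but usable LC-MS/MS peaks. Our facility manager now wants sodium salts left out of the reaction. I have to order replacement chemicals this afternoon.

I will order quinuclidine, which should keep my peaks at their present size. DMAP is tempting and works with the aryl fluoride MPDNP-F, but here it would probably cost over half my signal, which no internal standard restores. I will add quinuclidine free base in acetonitrile with the reagent, enough to neutralize all the acid, and try 60 °C for 15 minutes. Since the evidence is sparse, I will first check it against buffer on equally spiked practice extracts, desalted alike, looking for matching absolute product areas.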